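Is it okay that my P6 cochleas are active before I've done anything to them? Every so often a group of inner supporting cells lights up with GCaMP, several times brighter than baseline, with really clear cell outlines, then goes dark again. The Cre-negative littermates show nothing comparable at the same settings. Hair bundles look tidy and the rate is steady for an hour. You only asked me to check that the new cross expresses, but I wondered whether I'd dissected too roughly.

Yes, that's just what a healthy P6 cochlea should do. Before hearing begins, at around P12, inner supporting cells in Kölliker's organ spontaneously release ATP, which triggers calcium rises in groups of their neighbours. Tidy bundles, a steady rate for an hour and cells that go dark again all suggest a good dissection. Rough handling tends to leave persistently bright or swollen cells and splayed bundles. The dark Cre-negative littermates support this being Cre-dependent GCaMP, so you've shown that the cross both expresses and reports calcium.

To finish the check:

1. Save a five to ten minute movie at 1 to 2 frames per second, plus a Cre-negative one at identical settings. Note the age, cochlear turn and bath temperature, since these matter when comparing activity.
2. Take a z-stack to confirm that expression matches the cells expected for your Cre. Resting GCaMP can be dim, so a maximum projection of the movie over time is also a handy map.
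3. Repeat in two or three positive pups, if you haven't already, to check that the pattern is consistent.

You may also see the cells shrink briefly after an event, which is a normal part of this activity. Keep dissecting the way you are.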